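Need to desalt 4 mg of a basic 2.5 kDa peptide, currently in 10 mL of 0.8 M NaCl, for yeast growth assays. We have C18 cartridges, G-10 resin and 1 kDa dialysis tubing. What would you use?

I'd use a C18 cartridge, which desalts and concentrates in one step. Elute with acetic acid in the solvent to limit trifluoroacetate (TFA), which pairs with basic peptides and can confound growth assays.

- Wet a 500 mg cartridge with 5 mL acetonitrile, then equilibrate with 10 mL of 0.5% acetic acid.
- Bring the sample to 0.5% acetic acid and load at about 1 mL/min.
- Wash with 5 to 10 mL of 0.5% acetic acid.
- Elute with three 1.5 mL portions of 60% acetonitrile containing 0.5% acetic acid.
- Dilute threefold with water and freeze-dry, then dry again from water, because residual acetic acid inhibits yeast.

Keep the flow-through and wash until you have checked recovery by A280 or, without Trp or Tyr, by HPLC. A blank taken through the same procedure makes a good vehicle control.

If the peptide runs through, reload with 0.1% TFA for better retention, then exchange the product by freeze-drying at least three times from 2 mM HCl. Drying from water alone leaves TFA bound, which can make some basic peptides look less potent. G-10 is the fallback if the peptide still won't bind, but 10 mL needs a bed of around 50 mL. I'd skip dialysis, since a 2.5 kDa peptide can leak through or stick to 1 kDa tubing.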